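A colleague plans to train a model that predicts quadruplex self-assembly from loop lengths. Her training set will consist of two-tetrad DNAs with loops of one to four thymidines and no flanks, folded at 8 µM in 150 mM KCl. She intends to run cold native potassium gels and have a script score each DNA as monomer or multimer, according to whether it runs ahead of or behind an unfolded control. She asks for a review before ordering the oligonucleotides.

The set includes central loops of two between outer loops of three, or three and four. These DNAs are chiefly monomeric when dilute but trail unfolded strands, so her script would teach the model a false rule. Bands at or just behind the control need independent scoring. Melting hysteresis points to multimers, as do imino NMR signals that survive overnight in D2O, whereas monomers lose theirs instantly. Concentrated NMR samples can overstate association at 8 µM, so scores must reflect her DNA and potassium levels. She should withhold those entries from training until that evidence is in.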